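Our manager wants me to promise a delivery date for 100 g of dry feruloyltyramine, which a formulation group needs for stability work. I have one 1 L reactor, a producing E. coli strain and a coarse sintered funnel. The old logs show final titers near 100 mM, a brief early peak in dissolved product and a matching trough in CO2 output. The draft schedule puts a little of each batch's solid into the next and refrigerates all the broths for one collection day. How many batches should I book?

The most important step is to let every batch nucleate on its own, so I am deleting the carryover of solid. My date depends on how much I can get off the filter. Seeding would erase the early peak and might help respiration recover, but it would risk a blocked funnel while leaving the initial trough and the titer unchanged. The shared collection day goes too, because broth kept beyond two days at 4 °C filters much worse.

Each booking then needs to cover the following work.

1. I express the enzymes in defined salts medium at pH 7, then feed ferulic acid at about 5 mM/h with 10% excess tyramine, at 22–28 °C and OD600 50–75. Doubling the feed to save time risks early metabolic collapse.
2. I allow dissolved product to rise to 1.4–2 mM and drop back to around 0.2 mM.
3. I expect carbon transfer to fall by about half and return within five hours. If it stays down while substrate collects, I reduce the feed early in the run or harvest late in it.
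4. I measure total product in broth dissolved with pH 11 buffer and subtract the supernatant concentration to get the solid.
5. I vacuum-filter that day through 16–40 µm glass, wash once or twice with 30–50 mL of 2% HCl, and dry. I check filtrate loss, HPLC purity and purity by mass.

At 313 g/mol, 100 mM is about 31 g per liter. Allowing a planning margin of 10% for handling leaves 28 g, so I need four batches, each with about 20 hours of feeding plus growth, expression, workup and turnaround. I will reserve a fifth slot.

Since the warning about seeds is only thinly supported, and my recovery is an assumption, I will time and weigh the first unseeded harvest before confirming the date.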